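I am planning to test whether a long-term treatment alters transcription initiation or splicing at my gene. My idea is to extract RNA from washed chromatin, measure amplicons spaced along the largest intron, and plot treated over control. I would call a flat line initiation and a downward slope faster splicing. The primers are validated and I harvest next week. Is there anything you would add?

Please save part of each harvest for total RNA and tile that too. Excised introns may survive the chromatin wash. If they decay slowly, their 3'-heavy signal can offset the nascent gradient, and faster splicing will give your flat line. That is unlikely for a typical long mammalian intron, and the evidence elsewhere is limited, so check your own gene.

1. Calibrate the amplicons and plot control total RNA before taking ratios. A downward profile means lariat decay outruns polymerase, so an upward total RNA ratio indicates slower splicing. With an upward control profile, it indicates faster splicing. Test slower lariat decay as an alternative.

2. Constrain elongation speed v by polymerase profiling.

3. Fit both fractions' ratios using S(x) = F[(L − x)/v + 1/ks + fx/kd], with position x, intron length L and lariat decay speed kd. Estimate the changes in initiation F and processing ks, plus the chromatin retained fraction f. For total RNA, f equals 1.

4. Predict chromatin from total RNA alone with f = 0. If the predicted decline is missing, suspect retention.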